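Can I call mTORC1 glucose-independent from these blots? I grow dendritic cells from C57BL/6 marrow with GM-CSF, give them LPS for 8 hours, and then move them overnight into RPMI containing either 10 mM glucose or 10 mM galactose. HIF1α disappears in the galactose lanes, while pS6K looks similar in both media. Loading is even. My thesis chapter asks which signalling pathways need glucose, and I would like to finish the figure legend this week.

**Best answer:** Not yet. You need cells given less glucose with no other sugar in its place.

Activated dendritic cells normally block their own respiration with nitric oxide. In galactose they stop making it, and respiration supplies enough ATP to keep AMPK off. AMPK therefore never inhibits mTORC1, and pS6K persists. HIF1α disappears anyway because it also needs glucose through a separate, unresolved route.

Keep your 8-hour activation, since early activation needs glycolysis. Then wash the cells into 10, 2, 1 or 0 mM glucose with dialysed serum. Keep a galactose well for comparison, and add 20 nM rapamycin to a spare 10 mM glucose well to show what inactive mTORC1 looks like. About 20 hours later, check viability and blot pACC, pS6K, pS6 and HIF1α together.

If pS6K and pS6 fall in viable low-glucose cells while pACC, your AMPK readout, rises, mTORC1 does depend on glucose. That expectation rests on qualitative blots in one culture system, so let your own titration establish the threshold before you write the legend.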